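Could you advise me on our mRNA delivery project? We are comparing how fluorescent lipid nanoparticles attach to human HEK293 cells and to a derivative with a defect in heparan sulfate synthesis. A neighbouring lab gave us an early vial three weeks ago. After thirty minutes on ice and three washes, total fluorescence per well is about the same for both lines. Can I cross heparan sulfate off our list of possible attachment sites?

Keep it on the list until you have checked individual cells. Alongside a repeat assay, stain both lines with an anti-heparan sulfate antibody and look for positive mutant cells by flow cytometry. Such cells can overrun deficient CHO cultures within weeks, erasing the difference in well totals. Only staining will tell whether your human line is affected. If it is mixed, isolate single-cell clones and retest the particles on negative and positive siblings. Equal binding above background argues for independence only when one culture is entirely negative and the other positive.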